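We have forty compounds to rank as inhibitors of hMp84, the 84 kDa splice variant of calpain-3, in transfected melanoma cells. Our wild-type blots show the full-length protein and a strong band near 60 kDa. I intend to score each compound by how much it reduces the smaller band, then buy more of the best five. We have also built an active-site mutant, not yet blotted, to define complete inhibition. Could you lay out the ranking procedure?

First find out whether the 60 kDa band reports hMp84 activity, because your whole ranking depends on it. In melanoma cells, expect the mutant to give about as much full-length protein as the wild type and similar fragments, perhaps somewhat lighter. It loses self-cleavage but keeps sites that other enzymes can cut. A perfect inhibitor could therefore leave your band almost unchanged, while a compound blocking another protease could come first. The evidence is qualitative and the role of other proteases is inferred, so check in your own line.

1. Transfect empty vector, wild type and mutant together in independent replicates. Harvest at 24, 48 and 72 hours, collecting attached and floating cells separately. The wild type causes detachment, so its protein can disappear from the attached population.
2. Lyse parallel samples directly in denaturing buffer to exclude cutting during extraction.
3. From unsaturated blots, calculate the cleaved fraction as fragments / (fragments + full-length protein).
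4. Compare wild type and mutant. If the fraction is unchanged, other proteases are the likely source and you should abandon the band score. A partial drop suggests both routes, leaving only that gap as your assay window. A fragment that vanishes in the mutant is a candidate readout.
5. Establish an independent assay of substrate cleavage. Require a clear wild-type signal and a mutant signal near the empty-vector level, which also checks that the mutant is inactive.
6. Test each compound across several doses with the validated readout. Calculate percent inhibition as 100 × (W − X) / (W − M), where W is vehicle-treated wild type, M is vehicle-treated mutant and X is compound-treated wild type. Do this only if W − M clearly exceeds replicate scatter.
7. Rank by the concentration giving half-maximal inhibition, excluding compounds that simply lower hMp84 expression or harm empty-vector cells.

Buy your five from that ranking. Reduced detachment would be useful supporting evidence, since the mutant does little harm to cells.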